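When a drug response disappears in the BRAF kinase mutant R509H, a hasty reader concludes that it required kinase pairing, which the mutation is meant to prevent. But R509H also weakens the binding of some inhibitors, probably because the pairing surface and drug pocket are coupled. A tool aimed at one function has damaged two.

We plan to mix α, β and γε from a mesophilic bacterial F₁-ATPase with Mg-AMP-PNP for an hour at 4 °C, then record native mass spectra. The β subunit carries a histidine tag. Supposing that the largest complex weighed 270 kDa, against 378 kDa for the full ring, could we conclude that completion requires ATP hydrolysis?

That inference rests on one substitution having one effect. Functions that share a structure often fail together, and the intended target then takes all the blame.

| | BRAF | F₁ |
|---|---|---|
| Tool | R509H | AMP-PNP |
| Meant to remove | Pairing | Hydrolysis |
| May also impair | Drug binding | Ring completion or stability |
| Overstated need | Dimers | Turnover |

So the conclusion would be unsafe. Nucleotide analogues are not interchangeable in reconstitution. AMP-PNP can give nothing beyond α₂β₂γε in an enzyme that forms α₃β₃γε with ADP or ATPγS. The third αβ pair appears especially sensitive to small changes at the nucleotide site. The reason is unsettled and results differ between laboratories, so check your own enzyme.

Assemble in parallel with ATP, ADP, ATPγS, AMP-PNP and no nucleotide, using 2 mM each of nucleotide and MgCl₂ and keeping both in the measurement buffer. Interpret a missing ring only if ATP gives one at identical settings. A full ring with ADP would show that hydrolysis is dispensable.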